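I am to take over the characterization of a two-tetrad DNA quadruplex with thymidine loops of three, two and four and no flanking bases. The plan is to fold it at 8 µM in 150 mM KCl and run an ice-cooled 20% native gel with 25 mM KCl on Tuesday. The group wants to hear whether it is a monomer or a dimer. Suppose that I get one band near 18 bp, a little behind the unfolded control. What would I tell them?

I couldn't answer from that band. This loop arrangement is mostly monomeric when dilute, yet migrates where multimers do. I need imino NMR: several peaks above 12.0 ppm and immediate loss of everything in D2O would mean monomer, while peaks mainly below 11.7 ppm, with several surviving overnight, would mean multimer. At 400 µM I expect some multimer, so I'll dilute DNA and potassium tenfold, separately, and count peaks gaining share as monomer. I'll also check for melting hysteresis at 8 µM, then give the group an answer for each concentration.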